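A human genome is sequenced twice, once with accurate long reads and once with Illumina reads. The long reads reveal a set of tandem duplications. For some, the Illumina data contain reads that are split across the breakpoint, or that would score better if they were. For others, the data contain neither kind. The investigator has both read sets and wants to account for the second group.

A read supports a junction when it carries distinguishing sequence and is sequenced well enough to show it. Roughly, then:

Support ≈ distinguishing fraction × clean crossing reads.

Zero support cannot reveal which factor collapsed, so measure both on an accurate long-read consensus of the allele. The first is the fraction of read-length breakpoint windows aligning better to the variant-edited reference than to the original. The second counts real reads crossing without mismatches or indels, judged against supported duplications. Usually the second fails: about three quarters of unsupported duplications have distinguishable junctions.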